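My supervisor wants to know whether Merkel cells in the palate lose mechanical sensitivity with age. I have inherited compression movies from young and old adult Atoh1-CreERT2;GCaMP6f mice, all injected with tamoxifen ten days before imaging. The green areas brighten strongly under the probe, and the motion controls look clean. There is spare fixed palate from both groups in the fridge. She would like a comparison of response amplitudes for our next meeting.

Most people would start by outlining the green areas and comparing their peaks between ages. I could end up measuring the aging of the wrong cells that way. In adult oral epithelium, this driver can put most of its label in non-Merkel cells. Their compression signals are real, so they pass motion controls, and they can exceed those of Merkel cells.

I will first stain the spare palates for GFP and keratin 8 (K8). For each age, I need double-positive cells divided by all GFP-positive cells, or the equivalent areas if borders are unclear. Evidence on this driver is limited, so our cross could still pass.

If nearly all the label is K8-positive, I can compare (F − F0)/F0 in single cell bodies about 9–12 µm wide, taking F0 as baseline. Otherwise, only responders individually confirmed by K8 count, and the rest must be called labeled epithelial cells. The spare tissue cannot identify cells in my movies, so the aging question would probably need new recordings from VGLUT3-Cre;GCaMP6f mice, validated at both ages.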